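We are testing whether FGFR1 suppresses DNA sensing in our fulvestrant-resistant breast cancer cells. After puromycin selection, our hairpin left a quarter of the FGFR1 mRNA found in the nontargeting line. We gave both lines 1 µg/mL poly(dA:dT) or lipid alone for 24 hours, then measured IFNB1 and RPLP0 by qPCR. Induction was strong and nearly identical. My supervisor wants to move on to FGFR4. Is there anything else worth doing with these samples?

Yes, run FGFR1 on them. Your validation describes unstimulated cells, and a day of poly(dA:dT) can partly or wholly restore silenced FGFR1 mRNA. Include all four groups, because the nontargeting line may show no change at all.

Subtract the RPLP0 Cq from the FGFR1 Cq to get ΔCq. Then calculate the fraction left, R = 2^−(ΔCq_hairpin − ΔCq_nontargeting), once for lipid and once for DNA. Test the hairpin-by-treatment interaction on ΔCq for FGFR1 and IFNB1, and plot everything against lipid-treated controls.

If R moves from 0.25 toward 1, you have not ruled FGFR1 out. Retest without RNA interference, using FGFR1 knockout or an acute inhibitor, and ask whether overexpression lowers IFNB1. Use cGAMP before crediting STING, as poly(dA:dT) can also engage RIG-I.

Support for this rebound is limited to sparse mRNA data, so blot for FGFR1 across the 24 hours too. If the protein stays low throughout, check for saturation, and then redundancy with FGFR4 becomes a reasonable next question.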